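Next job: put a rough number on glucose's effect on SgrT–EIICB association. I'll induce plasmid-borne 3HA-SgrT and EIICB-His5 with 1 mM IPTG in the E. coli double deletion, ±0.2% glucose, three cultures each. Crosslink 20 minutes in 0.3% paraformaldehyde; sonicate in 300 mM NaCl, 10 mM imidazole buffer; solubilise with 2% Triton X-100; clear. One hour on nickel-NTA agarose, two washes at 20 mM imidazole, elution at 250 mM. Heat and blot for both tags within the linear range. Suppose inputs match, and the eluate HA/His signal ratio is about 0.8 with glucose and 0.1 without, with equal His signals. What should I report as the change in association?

Your smaller ratio is the sensitive one, because overexpressed SgrT could reach the eluate by sticking to the resin or crosslinking to contaminants. The salt, Triton and imidazole washes should limit that, and matched inputs should give similar backgrounds. A shared background would shrink the apparent effect: subtracting 0.02 from both ratios gives about tenfold, and subtracting 0.05 gives fifteenfold. To create the difference, sticking would itself have to rise about eightfold with glucose, which is unlikely. A control with untagged EIICB would measure it if you need a tighter number.

Glucose running out before fixation would let EIICB become phosphorylated again and weaken binding. However, 0.2% is 11 mM, against consumption of roughly 4 mM per hour at an OD of 1, so it should outlast an ordinary exponential-phase induction. Resin capacity is also of little concern, since it is typically milligrams per millilitre against probably micrograms of bait, and your His recoveries match.

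Report roughly eightfold more SgrT recovered per unit of EIICB with glucose (0.8/0.1), with the spread across your three cultures. Describe it as association measured by crosslinking and co-purification, uncorrected for background, since the ratio gives neither an affinity nor the fraction of transporter occupied.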